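Dear student,

Seeing fly pupae keep their nerve-muscle junctions when glia are blocked, you might conclude that glia do all the dismantling. But repo-GAL4, the stock used to deliver the block, can stall dismantling by itself, and nobody knows why.

Microbiologists meet something equally unexplained. Delete a polysaccharide gene to make Vibrio fischeri easier to pipette, and a regulator seems to repress a promoter it otherwise hardly touches. Each time, a tool supplies part of the finding. Now to your plan.

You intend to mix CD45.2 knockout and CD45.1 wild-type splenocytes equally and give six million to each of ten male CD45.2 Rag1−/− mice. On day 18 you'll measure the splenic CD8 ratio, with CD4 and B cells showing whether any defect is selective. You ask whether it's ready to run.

Your tool is a mouse line chosen for its label and trusted to be ordinary otherwise. Like those flies and bacteria, it can add its own behaviour to the result. With no knockout present, CD45.1 CD8 cells can end two- to tenfold ahead in these hosts, for reasons unresolved, while CD4 and B cells hold level. You could get your selective defect from a gene that does nothing.

So it needs one addition, because the other lineages cannot vouch for CD8 cells. In every run, compete wild-type CD45.2 littermates against the same CD45.1 preparation, matching hosts, sex, dose and harvest. Normalise the ratios to input, and claim only the deficit beyond that group's.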